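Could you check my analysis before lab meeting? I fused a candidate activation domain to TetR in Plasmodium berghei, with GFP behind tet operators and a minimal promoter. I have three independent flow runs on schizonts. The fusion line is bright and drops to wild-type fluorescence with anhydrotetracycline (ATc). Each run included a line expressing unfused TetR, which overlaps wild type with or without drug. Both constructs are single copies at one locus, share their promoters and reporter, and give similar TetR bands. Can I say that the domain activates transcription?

Yes, and you can use the signal that ATc removes as its measure. That reading goes wrong when TetR drives the reporter unaided, as it can in P. berghei, because ATc releases the whole protein and removes both contributions together. Your matched, unfused TetR is expressed and gives only autofluorescence, so there is no such contribution to remove here.

Go ahead with the data you have. For each run, take the mean fluorescence of untreated fusion schizonts and subtract that of untreated TetR-only schizonts. In your case, this is essentially the drop you see with ATc. Test the difference with the three runs as your replicates. Leave it as a difference, since a background-corrected fold change would mean dividing by nearly zero. Give the percentage repression as well, so that people can see how tightly the switch closes.

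Provided the difference is significant, tell the meeting that the domain activates this reporter in schizonts when fused to TetR. You do not need to build another line for that claim.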